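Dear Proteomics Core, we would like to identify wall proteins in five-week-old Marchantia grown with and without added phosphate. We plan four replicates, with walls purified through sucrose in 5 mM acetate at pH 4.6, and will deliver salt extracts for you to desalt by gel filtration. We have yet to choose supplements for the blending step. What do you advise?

Thank you for asking early, since your proteins will sit in an acidic homogenate well before any cleanup. Common antioxidants can be sluggish there, and once reactive products have joined onto a protein, sorting molecules by size will not part them.

With mature Marchantia, DTT alone leaves extracts dark brown or worse, probably because it cannot keep pace with phenolic oxidation at this pH. Our columns would not remove that colour, and affected proteins could be scored as absent. An ordinary total phenolic reading would not exclude the problem.

Please supplement the buffer just before blending with 10 mM TCEP, which stays effective in acid, together with 20 mM DTT, 1% polyvinylpolypyrrolidone and protease inhibitors. Titrate back to pH 4.6 before adding tissue. Allow 35–40 g per preparation, and send us a gel image from a pilot. Light brown extracts with distinct bands are suitable for submission.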